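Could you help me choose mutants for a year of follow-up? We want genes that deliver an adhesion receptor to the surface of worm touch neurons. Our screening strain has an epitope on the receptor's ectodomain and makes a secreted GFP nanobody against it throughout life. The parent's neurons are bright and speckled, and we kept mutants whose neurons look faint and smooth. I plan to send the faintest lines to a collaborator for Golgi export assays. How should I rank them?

Hold the shipment, because your faintest lines may deliver receptor perfectly well and fail to internalize it. Ever-present nanobody follows receptor into endosomes, where enough can survive quenching and digestion to provide most of the glow. Losing uptake would give just that faint, smooth appearance.

First, integrate the speckled and diffuse green in the parent. Check the speckles against RAB-7 and AP-2 to separate late endosomes from surface clusters. If the internal-to-surface ratio is R, a complete uptake block causes dimming unless surface signal rises at least (1 + R)-fold. Include an AP-2 mutant as a reference, since this behavior has little validation across receptors.

Then add a cytoplasmic red tag, confirm nanobody secretion, and score total green and puncta per micron in every line. Weak red suggests an expression or stability defect. Red spread along the process membrane, with both green measures reduced, suggests defective uptake. Red trapped in the soma or in red-only carriers suggests failed delivery.

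Send that last group, after confirming its distribution with a direct endogenous tag.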